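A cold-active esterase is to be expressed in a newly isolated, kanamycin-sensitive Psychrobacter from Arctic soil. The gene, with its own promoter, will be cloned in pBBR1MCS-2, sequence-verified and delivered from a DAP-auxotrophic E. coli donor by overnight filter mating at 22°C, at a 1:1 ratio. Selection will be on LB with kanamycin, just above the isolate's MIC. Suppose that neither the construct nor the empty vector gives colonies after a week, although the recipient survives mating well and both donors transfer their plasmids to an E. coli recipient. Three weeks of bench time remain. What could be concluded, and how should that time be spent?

Because the empty vector also fails, esterase toxicity is not needed to explain the result. Recipient survival rules out killing during mating, and transfer into E. coli shows that the donors can mobilize both plasmids. Kanamycin just above the MIC is hardly excessive for a working resistance gene, and a week should be ample at a temperature where the isolate grows well.

Those controls say nothing about events inside Psychrobacter. The plasmid might not enter, might be cut by restriction enzymes, might not replicate, or might not express its marker. All four give the same empty plate. Replication is a serious suspect, since the broad host range of pBBR1 does not guarantee maintenance in a new isolate. Findings in Psychrobacter differ between laboratories, however, and at least one strain does maintain the plain vector. The only supportable conclusion is that this vector, delivered this way, gave no detectable transconjugants. Nothing follows about esterase expression or whether the strain can be engineered at all.

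Varying ratios and mating times would help if transfer were merely inefficient, but could consume all three weeks on a plasmid that cannot persist. With a week needed for each readout, it is better to change the means of maintenance at once. A mobilizable shuttle vector with a Psychrobacter replicon, an RSF1010 derivative and a mini-transposon offer different routes, and the last needs no plasmid replication in the recipient.

Spend the first week mating whichever of these can be obtained immediately, in parallel, while preparing the esterase insert. Confirm colonies by PCR for the marker, since selection so near the MIC can admit spontaneous resistance. If a vehicle works, clone into it in the second week and mate in the third, with an activity assay if growth allows. That success would implicate the original backbone without proving that replication was the fault. If none works, entry, restriction and marker expression remain unresolved, and the last two weeks should go to producing the esterase from an inducible promoter in E. coli at low temperature.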